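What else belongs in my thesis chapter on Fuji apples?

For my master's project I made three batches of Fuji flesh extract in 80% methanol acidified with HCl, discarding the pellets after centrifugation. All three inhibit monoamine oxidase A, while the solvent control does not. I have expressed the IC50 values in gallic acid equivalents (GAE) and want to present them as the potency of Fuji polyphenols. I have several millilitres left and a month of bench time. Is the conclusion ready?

Best answer: Not yet, because your supernatants may contain plenty of protein. Apple thaumatin-like protein survives this extraction, probably because it is very stable and water from the flesh dilutes the methanol. The protein fraction inhibits monoamine oxidase A at low micromolar concentrations, and a solvent control cannot reveal that. The essential job is to separate it and assay both parts.

1. Run the equivalent of 20–35 mg of flesh on reducing 15% SDS-PAGE, with sample buffer as the negative control. Coomassie should reveal a major band around 33 kDa, despite a predicted mass of about 26 kDa. You need mass spectrometry to confirm its identity.

2. Quantify protein by Bradford and phenolics by Folin–Ciocalteu. Compare the Bradford value with band intensity, since polyphenols distort it.

3. Load 1 mL onto a 120 mL Superdex 75 column in 20 mM Tris-HCl, pH 7.8, with 100 mM NaCl. Run at 1 mL/min, watching 280 nm. Expect protein around 0.6 column volumes.

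4. Keep collecting, as phenolics lag to roughly 0.9 and 1.3 volumes. Inject 1 mL of 1 M NaOH for the remainder, and neutralise that pool quickly to limit degradation.

5. Check on another gel that the phenolic pools have lost the band, and determine their GAE again.

6. Test crude extract, protein and each pool against matching buffer blanks. Give the protein IC50 in protein units and the pool values in GAE.

7. Estimate the protein's share as crude IC50 × (moles of protein per mole of GAE) ÷ protein IC50. This assumes additive effects, which may not hold, so base your conclusion on the activity measured after removal.

The evidence for this is in vitro and from a single cultivar, so let your gel decide for Fuji. Bound polyphenols might also contribute to the protein fraction's activity. If you claim only whole-extract potency, you can skip the separation.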